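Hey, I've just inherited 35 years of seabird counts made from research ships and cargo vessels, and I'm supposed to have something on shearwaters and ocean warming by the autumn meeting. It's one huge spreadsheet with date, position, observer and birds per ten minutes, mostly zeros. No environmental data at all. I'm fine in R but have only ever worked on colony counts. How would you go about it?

I'd aim for one question: has the best-recorded shearwater shifted its distribution as the sea warmed? Lots of zeros is normal at sea.

1. Map effort by year, month and vessel type, then keep a region and season sampled throughout. Confirm that zeros mean someone looked, and ask the previous custodian about protocol changes, ship followers and taxonomic splits.

2. Pool counts by cruise, observer, day and roughly 25 km cell, keeping the number of intervals as effort. Reconstruct cruises from dates and positions if necessary.

3. Add NOAA OISST, which is daily, quarter-degree and starts in late 1981, using rerddap. Get depth with marmap. Check that the sampled waters warmed like the region, since shifting routes can hide or exaggerate warming. Fit temperature against month, latitude and year for both the sampled cells and dates and the full grid. If the year slopes differ, try consistently sampled cells, and if they still differ, limit your claims to the waters surveyed.

4. Fit a negative binomial GAM with mgcv's bam, using log effort as an offset, smooths for position, day of year, depth and year, and random effects for observer and cruise. Let the spatial pattern change over time. Then add temperature anomaly, which separates warm years from warm places.

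5. Check zeros and autocorrelation with DHARMa before considering zero inflation. If huge rafts dominate, model presence instead.

6. Predict onto a fixed grid, so that changing routes don't masquerade as moving birds.

For the meeting, show early and late maps and the population's mean latitude through time, described as relative abundance. If coverage is too patchy, analyse the best-repeated route alone.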